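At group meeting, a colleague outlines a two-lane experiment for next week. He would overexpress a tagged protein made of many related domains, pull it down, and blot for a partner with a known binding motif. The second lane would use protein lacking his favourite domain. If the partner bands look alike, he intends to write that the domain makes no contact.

That conclusion would outrun the experiment. Even a stronger band can accompany removal of a direct site, as happens with Caskin2 when R8 is deleted from overexpressed talin1 in COS-7 pulldowns. How widely this applies is uncertain, so he should check his own protein.

He needs a tag-only control, partner signals divided by captured bait, and a partner with its motif disabled. If binding remains, he should seek additional sites with fragments. He should withhold the sentence until he has tested the purified, unmutated domain for motif-dependent binding.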